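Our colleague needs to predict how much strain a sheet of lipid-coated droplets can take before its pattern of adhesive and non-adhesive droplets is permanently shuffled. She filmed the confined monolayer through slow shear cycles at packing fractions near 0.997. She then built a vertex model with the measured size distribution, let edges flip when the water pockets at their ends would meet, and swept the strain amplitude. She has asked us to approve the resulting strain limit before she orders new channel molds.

The order should wait, because her strain limit is probably too generous. It depends on the flip rule, which amounts to a junction center separation ℓ = α√((1−φ)/ρ) with α ≈ 2.0, for packing fraction φ and number density ρ. Real contacts can collapse suddenly with about a junction width of flat interface left, despite slow driving. The appropriate cutoff may thus be around double hers, and the sheet would shuffle while her model still predicts recovery. Non-adhesive droplets also collapse early, so correcting only the adhesive contacts would not suffice.

That factor is known from only one emulsion system and varies with the model. She should determine her own.

The most important job is to return to the movies and trace flat length, junction width and center separation through many exchanges. The threshold lies where shrinkage turns rapid, and she should confirm it at other frame rates and shear rates. She should also remeasure φ at the equatorial plane in each movie. Mixtures with strong adhesion contrast can compact from cycle to cycle, and packing can matter more than adhesion itself.

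Next she should quantify yielding. After triangulating the centers, she gives each triangle a tensor Q along its long axis with magnitude ln(aspect ratio)/2, and takes the area-weighted mean. Dividing the time-averaged dQxx/dt, following the flow, by the time-averaged pure shear rate Vxx gives the reversible fraction f. Fitting f = 1 − 0.5 exp[(q−Q*)/λ], with q = sign(Vxx)Qxx, gives the yield elongation Q* and width λ. Integrating dQxx/dt = fVxx should return the observed shapes.

Finally, she should run quasistatic simulations at several cutoffs with matching polydispersity and amplitude, fit α to the measured Q*(φ), compare it with the imaged threshold, and redo the strain sweep.

The prediction applies only while droplets relax faster than they are sheared. If ℓ√ρ exceeds about 0.3, as is likely below φ ≈ 0.995, she should rely on direct imaging.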